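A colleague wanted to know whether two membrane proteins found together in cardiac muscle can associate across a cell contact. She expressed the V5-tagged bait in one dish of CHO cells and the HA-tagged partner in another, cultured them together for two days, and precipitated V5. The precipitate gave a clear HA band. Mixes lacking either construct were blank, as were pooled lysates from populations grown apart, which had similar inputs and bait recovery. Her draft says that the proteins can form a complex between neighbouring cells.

Her conclusion is sound. With proteins that share a cell in tissue, the concern about this layout is a false negative. A bait may need partner in its own membrane before it can hold a copy from next door. Had her lane been empty, she would have needed to put a differently tagged partner into the bait cells and look again for the neighbour's HA version.

Her bait cells recovered HA without that addition, so added partner is unnecessary here and her claim needs no further mix. The HA construct was present only in the neighbouring population. The blank omission controls argue against bead sticking and antibody cross-reactivity, while the blank pooled lysates argue against a complex formed during extraction.

She should finish the analysis as usual, dividing precipitated HA by recovered V5 and showing inputs and controls beside the result. The sentence can stay, with a note that it describes transfected CHO cells. The experiment does not establish direct binding or show that the heart needs this complex.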